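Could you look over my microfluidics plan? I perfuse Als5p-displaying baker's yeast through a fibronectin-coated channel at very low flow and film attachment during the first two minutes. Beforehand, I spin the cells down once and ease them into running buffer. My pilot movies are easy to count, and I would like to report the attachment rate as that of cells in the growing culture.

Drop the spin. Als5p responds to force, and a single pelleting with gentle resuspension can raise initial binding by more than half before cells reach your channel. Grow them in buffered medium, use that medium as the running fluid, and load the culture slowly and directly. The effect's size in your device is unknown, so compare never-centrifuged cells with cells spun back into their own medium, at identical flow. If running buffer is indispensable, rehearse the transfer with culture medium, and accept it only if attachment matches the never-centrifuged sample.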